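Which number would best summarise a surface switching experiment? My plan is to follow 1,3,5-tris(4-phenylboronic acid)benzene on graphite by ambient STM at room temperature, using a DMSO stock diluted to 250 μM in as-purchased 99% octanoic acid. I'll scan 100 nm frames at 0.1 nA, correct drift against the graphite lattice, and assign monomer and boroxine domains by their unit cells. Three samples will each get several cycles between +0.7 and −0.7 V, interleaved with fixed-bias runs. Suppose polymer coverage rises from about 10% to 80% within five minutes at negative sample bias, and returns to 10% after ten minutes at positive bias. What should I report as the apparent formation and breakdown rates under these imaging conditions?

It helps to check first whether the coverage changes could be limited by supply. At roughly one monomer per 2 nm² of polymer, converting 70% of your frame involves about 3,500 molecules. A 250 μM solution holds about 150,000 per cubic micrometre, and diffusion crosses that distance in milliseconds, so monomer delivery is far faster than switching.

Water deserves a look because condensation releases it and breakdown consumes it, at three molecules per monomer, or roughly 10,000 per frame. If the undried acid contains around 0.1% water, that is about 50 mM, or thirty million molecules per cubic micrometre. Even at a tenth of that, switching would neither exhaust nor appreciably enlarge the reservoir. Water content can influence the rates, but to mimic your result it would have to change independently in step with every bias reversal while sparing the interleaved fixed-bias runs. That is implausible, so it is simply one of your stated conditions.

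Time resolution sets a modest limit. At roughly a minute per frame, you would have five images during formation and ten during breakdown. That supports average rates, although nucleation delays or an early plateau would make the steepest rate higher than the average. The endpoints alone do not establish a first-order rate constant.

I would report two numbers: apparent net formation of about 14 percentage points of coverage per minute at −0.7 V, and apparent net breakdown of about 7 percentage points per minute at +0.7 V. These are the 70-point change divided by five and ten minutes, equivalent to about 1,400 and 700 nm² per minute in your frame, so formation is about twice as fast. If the traces level off earlier, use the actual transition times. Give the 10–80% range, current, frame time, concentration, DMSO fraction and ambient humidity alongside them, noting that the solvent was undried.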